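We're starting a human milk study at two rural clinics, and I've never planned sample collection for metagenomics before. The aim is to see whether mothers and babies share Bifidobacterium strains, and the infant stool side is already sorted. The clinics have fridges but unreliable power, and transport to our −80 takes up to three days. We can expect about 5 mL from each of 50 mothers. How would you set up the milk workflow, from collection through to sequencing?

I'd preserve the milk in ethanol at collection, deplete human DNA, then use shotgun sequencing, since 16S cannot resolve strains. Milk contains little Bifidobacterium and plenty of human DNA, and ethanol can leave bacteria intact enough for selective host lysis.

Have mothers clean the breast with sterile water, discard the first drops and hand express with gloves into a sterile tube, close to the day of stool collection. Mix 3 to 4 mL with three volumes of absolute ethanol (75% final), transport it cool and shaded, and freeze at −80 on arrival. Include field blanks from each clinic, plus kit blanks, since reagent DNA can mimic enrichment.

Pellet at 16,000 × g, remove all ethanol and fat, and resuspend in 200 µL PBS. Use HostZERO, depleting before bead beating, and elute in 30 to 50 µL. Screen by Bifidobacterium qPCR, make low-input libraries and start at about 30 million read pairs. Process milk separately from stool, because cross-contamination looks exactly like sharing.

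Bifidobacterium recovery after three unfrozen days in ethanol is uncertain, so pilot five to ten mothers first. Compare transported aliquots with and without depletion, some spiked before preservation. Keep depletion if Bifidobacterium reads per million rise and clearly exceed background. Otherwise, collect into DNA/RNA Shield at the manufacturer's ratio and use a large-volume extraction with bead beating. Shield lyses cells, which rules out pelleting and differential depletion.

Direct coverage may still be too thin, so culture is your best route to strain genomes. Freeze the remaining milk without ethanol or Shield in 15% glycerol, ideally in a charged dry shipper. Ice packs are a fallback, with poorer recovery. Plate anaerobically on MRS with cysteine and mupirocin at 37°C for two to three days, sequence several colonies per mother, and compare infant reads against those genomes with inStrain.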